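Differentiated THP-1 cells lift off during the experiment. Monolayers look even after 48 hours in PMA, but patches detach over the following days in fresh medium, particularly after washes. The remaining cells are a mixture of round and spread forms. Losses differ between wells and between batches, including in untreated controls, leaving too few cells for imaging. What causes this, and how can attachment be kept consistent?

Most likely, the cells are incompletely differentiated and lose adhesion after PMA withdrawal, so washing strips them off.

1. Standardize the starting culture, which drives batch variation. Use low-passage, mycoplasma-free cells kept below 800,000/mL, and one serum lot.
2. Seed about 100,000 cells/cm² and compare 25, 50 and 100 ng/mL PMA from single-use aliquots for 72 hours, followed by a 24-hour rest.
3. Coat with poly-D-lysine or fibronectin, especially on glass.
4. Wash minimally with warm medium or PBS containing calcium and magnesium, pipetting down the wall and never draining wells completely.

Stain the floaters with trypan blue. Live cells suggest weak adhesion, while dead ones suggest too much PMA or overcrowding. If losses persist, maintain 5 ng/mL PMA throughout, provided continued stimulation is acceptable, and fix before the final washes.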